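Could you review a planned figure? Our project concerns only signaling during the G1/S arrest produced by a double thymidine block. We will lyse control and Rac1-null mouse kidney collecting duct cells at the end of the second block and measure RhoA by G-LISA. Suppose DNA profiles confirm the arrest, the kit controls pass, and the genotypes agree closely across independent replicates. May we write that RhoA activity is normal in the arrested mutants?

Yes. A normal RhoA reading misleads in this line when it is used to exclude RhoA from the division defect, because activity is elevated after G2 arrest with RO-3306. Your question is confined to G1/S arrest, where that elevation is absent, and you are sampling exactly that state. A G2 fraction would add nothing to your claim.

Load equal protein, compare the blocked mutants with the blocked controls, and plot the independent replicates. Write the legend as "RhoA activity is comparable in control and Rac1-null cells after a double thymidine block."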